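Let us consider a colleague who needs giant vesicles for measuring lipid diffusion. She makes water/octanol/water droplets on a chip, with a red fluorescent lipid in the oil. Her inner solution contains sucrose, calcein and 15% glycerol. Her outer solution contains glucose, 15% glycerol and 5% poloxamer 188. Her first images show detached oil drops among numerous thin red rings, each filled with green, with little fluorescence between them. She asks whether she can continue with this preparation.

Seeing octanol and 5% poloxamer together, you should ask what else is in the water. When glycerol is left out, that much surfactant can destroy vesicles just as the solvent peels away. It happens severely in some laboratories and hardly at all in others, and the difference is unexplained. People working that way should inspect a small batch and, if it bursts, try 0.1% w/v.

Now read her solutions again. She has glycerol on both sides of the membrane. Hers is the conventional formulation, which can work perfectly well at 5%, and her pictures agree. Widespread bursting would have left a green haze and very few rings. So she carries on in the ordinary way.

First, she keeps her concentrations and flow settings. Reformulating would cost time and might upset a junction that is already behaving.

Second, she collects the output and lets the oil finish separating. Octanol is less dense than her solutions, so the freed drops rise, and she can take her sample from beneath them.

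Third, she counts in fluorescence across several fields, because thin membranes are easy to miss in brightfield. An object qualifies if it has a continuous red outline, a green interior and no visible oil cap. Oil drops never enter the tally, since they say nothing about whether a membrane survived. She repeats this quick inspection with every batch, as no recipe is guaranteed on every chip.

Fourth, she confirms that the membranes are single bilayers. She divides a sample, adds α-hemolysin to one portion and leaves the other untreated. The pores should let calcein out of unilamellar vesicles, while the controls, imaged under the same illumination, remain green.

Finally, she chooses clean, cap-free vesicles from the untreated stock and makes her diffusion measurements. Our answer to her is yes, with the poloxamer left at 5%.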